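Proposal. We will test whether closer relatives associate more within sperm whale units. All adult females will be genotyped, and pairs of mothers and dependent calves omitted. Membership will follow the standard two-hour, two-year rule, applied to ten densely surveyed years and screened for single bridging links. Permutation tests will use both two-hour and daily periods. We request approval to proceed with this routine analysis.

Review. Nursing pairs could create a trivial correlation, but they are already excluded.

My reservation concerns boundaries drawn from ever-accumulating links. These can enclose distinct groups, whose differences then masquerade as a pattern among individuals. If a listed unit contains two merging units or two often separated matrilines, pairs across the divide may be both less related and less associated. The correlation would strengthen, and could be misread as whales favouring kin within a cohesive unit. Multiple cross-links would defeat the proposed screen.

Before approval, please examine half-weight indices and modularity for each year, investigating values above about 0.3, and tabulate subsets' days together. Retain intermittently associating subsets as labelled modules, and repeat the tests pooled and split. Where the figures climb from separation to sustained companionship, keep the original units distinct and document their merger.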